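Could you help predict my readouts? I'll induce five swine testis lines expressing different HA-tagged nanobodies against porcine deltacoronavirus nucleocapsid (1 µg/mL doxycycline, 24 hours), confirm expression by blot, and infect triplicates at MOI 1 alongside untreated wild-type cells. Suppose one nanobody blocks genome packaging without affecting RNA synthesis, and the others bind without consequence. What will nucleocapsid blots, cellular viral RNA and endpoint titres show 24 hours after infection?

Packaging comes after viral RNA and protein synthesis, so cells with the blocking nanobody will still make both but release fewer infectious particles. At MOI 1, roughly two-thirds of cells are infected initially. Losing later spread could therefore trim the cellular signals, though much less than it cuts infectious yield.

Your wild-type cells get no doxycycline, so could the drug imitate or hide inhibition? At 1 µg/mL, a routine induction dose, a substantial effect is unlikely. All five nanobody lines also receive it, so it cannot explain one line differing from the other four, and their agreement with wild type would show that it is harmless here.

Expect the four inconsequential binders to resemble wild type in all three assays. The packaging blocker should show a strong nucleocapsid band and abundant cellular viral RNA, both near control levels or modestly lower, but a clearly reduced endpoint titre. The size of that drop will depend on how complete the block is.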